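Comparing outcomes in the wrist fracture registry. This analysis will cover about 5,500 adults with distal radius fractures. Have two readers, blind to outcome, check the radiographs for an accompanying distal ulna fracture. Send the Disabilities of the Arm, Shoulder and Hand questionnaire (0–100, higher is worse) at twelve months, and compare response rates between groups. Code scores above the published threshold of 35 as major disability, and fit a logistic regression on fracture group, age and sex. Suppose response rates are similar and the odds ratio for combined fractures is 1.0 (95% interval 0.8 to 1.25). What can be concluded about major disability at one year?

Let's start by turning the odds ratio into patients. If we assume, purely for illustration, that 15% of people with an isolated radius fracture score above 35, an interval of 0.8 to 1.25 puts the combined group at roughly 12% to 18%. We have therefore confined the difference to about three percentage points either way, which makes this an informative null result.

Could non-response be hiding something? Similar response rates don't guarantee similar responders. But to conceal a substantial effect, we would need disabled patients to go missing preferentially in the combined group while the overall rates still matched. Nothing here points that way, and a tendency shared by both groups would largely cancel in the odds ratio.

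Next we can ask whether the questionnaire is picking up background disability, since it covers both arms and scores rise with age. We have adjusted for age and sex, the obvious sources of imbalance. To mask real harm, the combined group would have to have been appreciably healthier beforehand at the same age and sex, and we have little reason to expect that. Combined fractures may also receive more surgery, but treatment follows from the injury, so it is part of the prognosis we are estimating. It only prevents us from concluding that the ulna fracture can be ignored when choosing treatment.

We can conclude that, among responding adults of the same age and sex and under the care actually given, an accompanying distal ulna fracture is not associated with major disability at one year. The best estimate is equal odds, with the data compatible with 20% lower to 25% higher odds, so a large excess is unlikely. That conclusion applies to scores above 35 in the combined group as a whole, and leaves open milder symptoms or slower early recovery.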